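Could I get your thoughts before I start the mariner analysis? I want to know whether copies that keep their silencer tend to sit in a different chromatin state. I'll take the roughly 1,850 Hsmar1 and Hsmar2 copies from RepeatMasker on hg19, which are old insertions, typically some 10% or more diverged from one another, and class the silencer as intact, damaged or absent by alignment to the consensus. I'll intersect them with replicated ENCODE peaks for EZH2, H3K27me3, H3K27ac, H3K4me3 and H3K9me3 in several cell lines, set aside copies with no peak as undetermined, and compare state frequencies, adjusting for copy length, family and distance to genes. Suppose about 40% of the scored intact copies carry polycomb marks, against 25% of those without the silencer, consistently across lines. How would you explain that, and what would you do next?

A mark on one of these copies has to survive immunoprecipitation, read mapping, peak calling and your filter before it enters a percentage. Mapping is the obvious place to lose it, because reads matching several copies are usually discarded. At 10% divergence, though, two copies differ at roughly four positions in a 36-base read and five in a 50-base read, so most reads should have a best location. The elements are also only about 1.3 kb at full length, and H3K27me3 domains usually extend into unique flanking DNA. Copies that still lose their signal become undetermined. To create a 15-point difference, the losses would have to be substantial and selective for both mark and silencer class, which is unlikely for these old insertions.

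At peak calling, a copy can inherit a mark from a domain that was there regardless of the insertion. Adjusting for length, family and gene distance helps, but agreement across lines cannot establish the direction of the effect, since every line carries the same insertions in the same neighbourhoods.

Finally, your percentages describe only copies with a peak. The polycomb share could rise because fewer intact copies carry other marks, so show the undetermined fraction for each class as well. That is a quick check on interpretation and no reason to change the design.

I would read 40% against 25% as a real, moderate association, about 1.6-fold among scored copies. It fits the silencer helping to recruit or retain polycomb, without yet proving that. Go ahead, then see whether damaged copies are intermediate and whether EZH2 and H3K27me3 signal centres on the silencer and declines into the flanks, as local recruitment predicts. The causal test is to delete the silencer from a few marked copies, or insert intact and mutated versions at one site, and measure H3K27me3 and nearby expression.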